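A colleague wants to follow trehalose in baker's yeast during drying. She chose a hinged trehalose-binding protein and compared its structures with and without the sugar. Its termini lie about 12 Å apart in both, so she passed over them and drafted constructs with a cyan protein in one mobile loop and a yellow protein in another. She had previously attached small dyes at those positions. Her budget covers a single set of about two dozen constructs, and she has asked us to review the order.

Choosing the loops with the greatest travel is what nearly anyone would try first, but we recommend changing the order. Her dye work says little about whether those sites can carry two proteins of roughly 27 kDa each and still close. She has also discarded the termini too soon. Closure can reorient fluorophores tethered there, which probably explains why almost stationary ends can make good sensors.

The same budget would cover five donors crossed with five acceptors, including native and circularly permuted forms, fused to the ends of the uninterrupted protein. She should skip none of the pairings. She should compare full spectra at low and high trehalose and retain only clones whose peaks repeatedly shift in opposite directions. A fall in FRET counts too.

Hits then need each linker tested at three, five and seven residues, a lifetime check for reversible FRET, titration against competing sugars, and calibration in yeast.

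Few direct comparisons support this choice, so she should keep exposed loops away from the pocket in reserve in case the screen fails.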